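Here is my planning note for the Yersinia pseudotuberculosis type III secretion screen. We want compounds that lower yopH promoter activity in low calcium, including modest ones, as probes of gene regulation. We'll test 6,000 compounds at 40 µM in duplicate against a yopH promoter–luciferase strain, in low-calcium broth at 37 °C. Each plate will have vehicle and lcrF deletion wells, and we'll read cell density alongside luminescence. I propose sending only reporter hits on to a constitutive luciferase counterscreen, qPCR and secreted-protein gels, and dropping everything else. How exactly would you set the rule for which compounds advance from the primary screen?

My first thought is a luminescence cutoff with a filter for abnormal density, but growth here is coupled to the pathway you are measuring. At 37 °C in low calcium, Yersinia running type III secretion restricts its own growth, while an lcrF deletion keeps dividing. A real inhibitor may therefore give you more cells.

That matters most for the modest compounds you want. If promoter output per cell falls by half and the culture gains one doubling, total light is unchanged. A 30% reduction with 60% more cells actually looks brighter than vehicle. A few hours could allow such differences. The lcrF wells could still give an excellent assay window because their expression is so low, hiding the problem. I am confident about the direction of this bias, though its size depends on your incubation time.

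Luciferase inhibitors and general poisons worry me less, because your counterscreen, qPCR and gels should remove them. Discarded compounds never get that second look. Dividing light by density should recover most masked inhibitors, but density readings from arrested cultures can be low and noisy, so restored growth deserves its own route forward.

I would calculate blank-corrected luminescence per unit density and advance any compound that, in both replicates, falls at least 20% and two robust standard deviations below its plate's vehicle median. I would also advance any compound whose density is at least three robust standard deviations above vehicle in both replicates, whatever its luminescence. With roughly normal, independent errors, chance alone would contribute only a handful from 6,000. Require no drop in raw light, and let qPCR decide which of those compounds really lower yopH expression.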